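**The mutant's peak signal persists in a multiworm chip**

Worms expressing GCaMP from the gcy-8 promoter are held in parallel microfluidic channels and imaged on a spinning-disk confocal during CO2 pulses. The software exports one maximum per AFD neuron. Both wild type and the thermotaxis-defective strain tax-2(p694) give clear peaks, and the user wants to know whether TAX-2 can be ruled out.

Add the null tax-2(ot25), because the promoter allele p694 may leave function in AFD. Replace the maximum, which mostly reports the CO2 removal spike, with separate (F − F0)/F0 values for the initial dip, late rise, and spike. Take F0 just before onset for the first two and just before removal for the third. Both mutants retain some response, but the late rise grows in p694 and disappears in ot25. Expect weak gcy-8 expression in the null. Lengthen exposures, match control settings, and verify that a normal rise would be detectable.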